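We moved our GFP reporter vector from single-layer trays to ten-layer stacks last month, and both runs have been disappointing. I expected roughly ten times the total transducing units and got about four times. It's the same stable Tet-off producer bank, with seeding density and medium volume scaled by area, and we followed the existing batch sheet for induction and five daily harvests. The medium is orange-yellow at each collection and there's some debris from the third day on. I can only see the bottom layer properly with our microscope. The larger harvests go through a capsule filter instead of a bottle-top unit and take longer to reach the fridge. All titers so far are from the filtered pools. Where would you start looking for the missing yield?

Stacks often yield somewhat less per area, but your gap is worth chasing. I'd start with poor gas exchange or uneven growth. Orange-yellow medium and debris suggest stressed cells, and acidity also damages vector. Level the stack, equalize the layers, use warm, equilibrated medium and keep both vents clear. If harvest pH is well below 7, feed twice daily or gas the stack actively.

A close second is cell loss, so check whether your batch sheet includes an induction rinse. Rinsing can lower cumulative yield, probably by loosening the cells. For 293T-derived producers in about 1 ng/mL dox, dilution is enough: drain gently, refill with dox-free medium and change it the next day. With much more dox, compare rinsed and unrinsed trays first.

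Third is processing loss. Vector can stick in a debris-loaded capsule or remain in its dead volume. Chill promptly, spin out debris, use 0.45 µm PES and flush through with medium.

One run should help separate these. Seed a single tray alongside the stack from the same suspension, measure pH and glucose, count floating cells, and titer both daily before filtration. Also sample the stack harvest after filtration, as it reaches the fridge, and freeze all samples identically. An early decline with acidity suggests culture conditions, many floaters suggest cell loss, a late start with few floaters suggests leftover dox, and good crude titers with poor filtered ones implicate processing.

If you need vector meanwhile, use several single or two-layer trays with your bottle-top filters.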